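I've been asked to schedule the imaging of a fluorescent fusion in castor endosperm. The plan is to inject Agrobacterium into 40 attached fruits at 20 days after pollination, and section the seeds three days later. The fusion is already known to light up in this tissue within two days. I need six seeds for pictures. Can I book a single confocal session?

The obvious worry is that the signal won't have appeared, but this fusion needs only two days.

What gives me more pause is wounding very young tissue and then relying on it to stay alive. Losses from such an injury can build for weeks, possibly because the cells are still dividing. Castor seeds injected at 20–30 days nearly all abort within the next 20, which is why oil experiments wait until about day 40, and still lose 50–60%.

But wiping out the batch takes time, and I'm harvesting after three days. Roughly half of seeds this young remain even at five days. That is a rough guide, but it suggests some 20 fruits when I need only six seeds, and what would have become of them later can't affect my pictures. I'll inject at day 20 as planned, and book one session for day 23.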